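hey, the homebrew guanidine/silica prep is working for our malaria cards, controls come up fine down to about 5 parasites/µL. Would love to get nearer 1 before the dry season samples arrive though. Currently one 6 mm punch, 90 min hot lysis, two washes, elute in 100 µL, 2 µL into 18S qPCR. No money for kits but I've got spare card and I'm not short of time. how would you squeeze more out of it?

Get more of the extract into the PCR, because you're only testing 2% of it, roughly 0.2 µL of blood.

1. Elute in 50 µL of warm buffer, letting it sit five minutes and passing it through twice.
2. Use 5 µL per 20 to 25 µL reaction. Together these give up to fivefold more template. Dry the silica well first.
3. Lyse two or three punches in enough buffer to cover them, and load it all onto the same silica. Stick with your 90 minutes, as overnight in hot guanidine can lose scarce falciparum DNA even while human DNA yield improves.
4. Run triplicates, confirming lone positives by re-extraction.

Try these on spots at 5, 2, 1 and 0.5 parasites/µL plus negatives, judging by parasite Ct, then confirm with 20 replicates at 1. Doubling the input should gain about one cycle; if it doesn't, add a wash. If you're still short, varATS offers more copies per parasite for the price of primers and a probe.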